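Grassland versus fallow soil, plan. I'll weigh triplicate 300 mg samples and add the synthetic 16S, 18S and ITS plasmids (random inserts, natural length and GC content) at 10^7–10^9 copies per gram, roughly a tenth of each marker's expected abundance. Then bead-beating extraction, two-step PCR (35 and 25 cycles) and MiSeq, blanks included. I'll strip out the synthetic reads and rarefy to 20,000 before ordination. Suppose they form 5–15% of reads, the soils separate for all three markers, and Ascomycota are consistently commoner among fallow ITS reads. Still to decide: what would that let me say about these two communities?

A spiked plasmid enters the soil as naked DNA, exposed at once to mineral surfaces and nucleases and then to the beads. A native template mostly stays inside a cell or spore until lysis. Their recoveries can therefore differ, and the difference may depend on the soil. This matters when converting reads to copies per gram, but the planned ordination discards the synthetic reads and compares only native sequences. At 5–15% of reads, the spikes cost little depth and should barely alter native proportions.

Once released, each template passes through 60 PCR cycles, during which readily amplified sequences gain ground and the reactions reach a plateau. This can distort percentages appreciably and add chimeras. However, both soils meet the same primers and cycling, so a given taxon is favoured in much the same way in each. Such bias is unlikely to invent a consistent separation for all three markers, provided the blanks are unremarkable.

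The organism supplying a template may have been growing, dormant or already dead when weighed. The reads thus describe the soil's DNA pool, weighted by marker copy number, and say little about current activity.

The supported conclusion is that these two soils differ in prokaryotic, eukaryotic and fungal community composition, and that Ascomycota make up a larger share of fungal ITS sequences in the fallow soil. A larger share does not establish more Ascomycota per gram, since other fungi may simply be scarcer. That question can be approached with the counts saved before stripping and rarefaction: Ascomycota reads divided by synthetic ITS reads, multiplied by spike copies added per gram, estimates ITS copies per gram, assuming comparable recovery. If the triplicates are subsamples of one soil each, the conclusion applies to these two soils, and extending it to grassland and fallow generally would need independent plots.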